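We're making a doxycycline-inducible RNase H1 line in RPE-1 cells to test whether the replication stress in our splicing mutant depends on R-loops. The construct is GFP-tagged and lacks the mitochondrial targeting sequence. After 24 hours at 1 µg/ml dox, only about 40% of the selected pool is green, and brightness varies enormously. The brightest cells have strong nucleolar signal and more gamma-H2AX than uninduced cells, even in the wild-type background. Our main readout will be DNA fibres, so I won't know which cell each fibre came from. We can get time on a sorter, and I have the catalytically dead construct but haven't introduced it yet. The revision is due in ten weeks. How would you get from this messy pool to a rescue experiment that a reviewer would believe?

I'd sort for low, uniform expression and reduce the dox. Nucleolar signal is expected, but excess RNase H1 causes damage that could mask your rescue.

1. Introduce the dead construct into both backgrounds now. Meanwhile, titrate dox from 1 to 100 ng/ml for 24 hours.
2. In weeks two to three, induce briefly and sort all four lines through the same narrow, low-to-moderate GFP gate. Expand without dox in tetracycline-free serum, keeping single clones as a fallback.
3. By week five, choose doses giving matched GFP, ideally over 80% positive, with wild-type gamma-H2AX and EdU profiles unchanged by active enzyme.
4. In weeks six to eight, run three independent experiments on all four lines, with and without dox. Use 20 minutes each of CldU and IdU, score 150 to 200 fibres per condition blind, and compare replicate medians. Report GFP from parallel wells.
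5. Confirm that hybrids fall by DRIP-qPCR at a few loci, including RNase H-treated controls.

Reviewers will want rescue by active enzyme only, with little effect in wild type. The dead version may worsen things, since D210N still binds and can stabilise hybrids.

If expression stays patchy, label first, chill the cells, and sort your GFP window just before spreading. You need only a few thousand cells per slide.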